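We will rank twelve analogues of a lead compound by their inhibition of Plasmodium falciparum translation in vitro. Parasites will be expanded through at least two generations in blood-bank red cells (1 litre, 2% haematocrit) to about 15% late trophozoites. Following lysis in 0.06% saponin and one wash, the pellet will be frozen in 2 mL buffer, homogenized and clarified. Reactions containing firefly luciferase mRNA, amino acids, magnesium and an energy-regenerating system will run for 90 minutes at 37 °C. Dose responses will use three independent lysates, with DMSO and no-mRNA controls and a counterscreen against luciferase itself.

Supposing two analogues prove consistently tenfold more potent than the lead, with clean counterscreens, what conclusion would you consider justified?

I start with whose ribosomes make the light. Reticulocytes could supply human ones, but they are only around one percent of donated red cells and lose their ribosomes as they mature during storage and at least four days of culture. Saponin then releases host cytosol, which mostly leaves with the supernatant and wash, while parasite ribosomes stay in the pellet. Human survivors would need to supply a substantial share of the signal to distort the ranking, which is implausible against 15% ribosome-rich trophozoites.

Homogenization releases the parasite machinery, and clarification removes debris. The added mRNA is then translated or degraded, and the product must fold and emit light. The no-mRNA control covers background, and the counterscreen covers enzyme inhibition and quenching. A compound could still act on mRNA stability, energy supply or folding, but close analogues more probably share the lead's mechanism than acquire a new one. Differences in lysate yield largely cancel against each lysate's DMSO control.

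I would conclude that the two analogues are about tenfold more potent inhibitors of P. falciparum cytosolic translation in this lysate, and prioritize them. Their exact target, selectivity over human translation and potency against intact parasites remain separate questions.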